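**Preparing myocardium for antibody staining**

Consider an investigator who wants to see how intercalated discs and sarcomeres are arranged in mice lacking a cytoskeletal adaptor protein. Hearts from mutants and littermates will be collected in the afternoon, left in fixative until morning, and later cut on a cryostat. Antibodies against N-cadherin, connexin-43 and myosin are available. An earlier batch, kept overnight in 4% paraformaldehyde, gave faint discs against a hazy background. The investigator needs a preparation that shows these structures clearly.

The starting fixative for this work is 3% glyoxal in PBS, with neither acetic acid nor ethanol. Its light crosslinking probably leaves epitopes accessible. Copying a glyoxal recipe from brain or cell work can forfeit the benefit, because as little as 0.8% acetic acid leaves cardiac N-cadherin about as faint as overnight paraformaldehyde does. The 9% glyoxal/8% acetic acid formulation also shrinks fibers, makes hearts brittle and destroys sarcomere staining.

Stock volume equals final volume × 3 ÷ stock percentage, so 40 mL requires 3 mL of 40% stock and 37 mL PBS. Note the pH and refrigerate in darkness for up to a month. Flush the left ventricle with PBS, perfuse with fixative and immerse overnight at 4°C. After washing, cryoprotect overnight in 15% and then overnight in 30% sucrose. Before blocking, treat sections for one hour with 0.5% Triton X-100 and 0.2% Tween-20 in PBS.

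Supporting evidence is sparse, and some targets gain nothing. Check each antibody against both brief and overnight paraformaldehyde, introducing acid and ethanol only as separate tests.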